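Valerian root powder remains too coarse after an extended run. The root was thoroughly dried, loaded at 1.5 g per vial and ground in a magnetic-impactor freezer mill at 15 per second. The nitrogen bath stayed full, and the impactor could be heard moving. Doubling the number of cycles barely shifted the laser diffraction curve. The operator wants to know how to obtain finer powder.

A curve like this can arise when the impactor is driven faster than its most effective rate. The field may turn it back early, weakening the impact, while lengthy milling may stick fine particles together. Neither cause is proven, but an excessive rate can leave particles around twice as large, and more cycles may even coarsen them.

Lower the rate before adding any time. Prepare fresh 1.5 g portions for 8, 10, 12 and 15 per second. Precool each for 5 minutes, then grind for four 3-minute cycles with 1 minute of cooling between them.

Look for the minimum in D[3,2] = 1/Σ(vᵢ/dᵢ), using each size class's volume fraction vᵢ and diameter dᵢ. Make sure the 90th-percentile diameter also improves. At that rate, explore cycles lasting 1 to 5 minutes and retain the briefest that reaches the size plateau.

This behavior is not well established across materials. Verify the preferred rate and its neighbors on independent portions, and compare again after changing the root, fill or vial.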